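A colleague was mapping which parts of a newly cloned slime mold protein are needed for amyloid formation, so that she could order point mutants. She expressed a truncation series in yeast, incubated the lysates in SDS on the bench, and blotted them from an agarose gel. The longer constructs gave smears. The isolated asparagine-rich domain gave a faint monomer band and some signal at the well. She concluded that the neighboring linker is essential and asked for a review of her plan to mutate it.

The order should wait, because this blot does not establish that the short construct lacks amyloid. An unfamiliar domain can form assemblies that enter agarose only after boiling, even when a longer version migrates without heat. Removing the linker might have changed entry into the gel, in which case the mutants would address the wrong property. How often this happens is unknown, but one more gel can check it.

She should divide each gently cleared lysate after adding sample buffer with 1% SDS, then give one half about 7 minutes in boiling water while the other stays at room temperature. Both halves belong on the same gel, with the wells transferred and a heat-sensitive amyloid included to show that boiling worked.

Any construct that smears in either half should count as positive, whether or not it ever collapses to monomer. If the isolated domain smears only when boiled, and thioflavin T staining supports amyloid, the linker is dispensable for forming it. If both halves show only monomer, her plan has a reasonable basis under these expression conditions.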